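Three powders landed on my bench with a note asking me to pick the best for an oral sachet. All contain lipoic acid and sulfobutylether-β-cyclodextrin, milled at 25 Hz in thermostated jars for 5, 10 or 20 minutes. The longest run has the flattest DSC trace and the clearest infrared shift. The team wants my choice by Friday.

Normally I'd choose the least crystalline sample, but that could reward destruction of the drug. Decomposition can also erase melting peaks and move bands, and a thermostat doesn't stop heating at each impact. So I'll first extract replicates of all three, plus an unmilled control, and measure intact lipoic acid chromatographically. Dividing content found by content expected gives each recovery. Only powders that retain their drug get ranked on crystallinity, and sachet weights will follow assayed content. If all are depleted, I'll propose drying from solution by spray-drying or lyophilization.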